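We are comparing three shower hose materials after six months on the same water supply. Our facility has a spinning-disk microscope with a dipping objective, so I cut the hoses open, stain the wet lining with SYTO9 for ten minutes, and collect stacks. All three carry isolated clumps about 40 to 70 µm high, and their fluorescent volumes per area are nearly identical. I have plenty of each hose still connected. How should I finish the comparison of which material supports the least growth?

These volumes arise from dye diffusing into living clumps and software counting the voxels that become bright. If dye reaches only the outer cells, a packed clump is recorded as a shell. The most heavily colonised hose then loses the most signal, so materials with severalfold differences in cells can look alike. This can happen on a mostly bare surface, and neither a spinning disk nor more replicates will prevent it.

1. Examine XZ and YZ sections through the largest clumps on every material. Look for bright rims around dark interiors, which projections can hide.
2. On the most developed growth, raise dye concentration or staining time until interiors brighten no further. Check background on sterile samples of each hose.
3. Cut fresh samples and divide each in two. Image one piece with the revised staining, and measure the lining area of the other.
4. Sonicate the second piece for about three minutes in filtered, dechlorinated water. Scrape and rinse the lining, pool the liquids, and record the volume.
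5. Count total cells by flow cytometry with SYBR Green I, and intact cells with SYBR Green I plus propidium iodide. Subtract ATP in a 0.1 µm filtrate from total ATP to obtain intracellular ATP. Convert each result using concentration × pooled volume ÷ sampled area.
6. Calculate foreground voxels × voxel volume ÷ imaged area. If shells remain, give this as a lower bound, together with the value after filling their outlines in each slice.

If clumps are hollow and counts and ATP separate the hoses, rank the materials on those measurements and keep the images for describing structure.

Dark cores can also reflect light attenuation or real cavities, so stronger staining and filling remain unproven until they agree with your counts. Bear in mind that leftover aggregates, sonication damage and extracellular DNA can bias the counts too.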